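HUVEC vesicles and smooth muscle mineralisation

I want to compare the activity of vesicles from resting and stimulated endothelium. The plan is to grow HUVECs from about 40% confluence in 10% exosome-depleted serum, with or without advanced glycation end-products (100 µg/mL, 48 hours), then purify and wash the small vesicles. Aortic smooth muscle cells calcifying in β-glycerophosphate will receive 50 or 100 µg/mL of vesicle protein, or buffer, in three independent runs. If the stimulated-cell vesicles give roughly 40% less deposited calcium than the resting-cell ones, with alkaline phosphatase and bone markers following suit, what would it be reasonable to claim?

A misleading result would most plausibly originate in material accompanying the vesicles, which a buffer control cannot reveal. Glycation products could carry over, but they begin as only a few percent of the medium's protein, and washing removes most soluble material. They also generally promote smooth muscle calcification, so carryover is a poor explanation for a decrease.

Residual serum fetuin-A could inhibit mineralisation, and dosing by protein could distribute it unevenly if treatment changed cell growth or vesicle yield. Both preparations come from the same serum and undergo the same washing, however. A 40% effect would require a substantial difference in purity, which nothing here suggests. Particle-to-protein ratios would provide a simple check.

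It would be reasonable to claim that, at equal protein doses in this culture model, small-vesicle preparations from stimulated HUVECs give about 40% less calcification and weaker osteogenic differentiation than those from resting cells. The agreement of alkaline phosphatase and bone markers supports a cellular response beyond simple interference with mineral precipitation. Calling the vesicles protective also requires calcium to fall below the buffer group, which the design already tests. The responsible cargo and the relevance to diabetic vessels remain separate questions.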